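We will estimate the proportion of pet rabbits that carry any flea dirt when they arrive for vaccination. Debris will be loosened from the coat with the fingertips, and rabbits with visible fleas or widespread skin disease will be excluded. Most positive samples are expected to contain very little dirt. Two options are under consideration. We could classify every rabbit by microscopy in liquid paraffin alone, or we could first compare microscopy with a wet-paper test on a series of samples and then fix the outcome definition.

We will take the second option. In fingertip brushings from comparable dogs, paper reads positive more often than microscopy, mainly with light contamination. In cat combings the tests give about equally many positives, for unclear reasons, so undercounting in rabbits is a risk to check.

Initial samples will be cleared of hair and bloody crusts, halved and read blind. One half will be scanned at ×40 in paraffin under a 22 × 22 mm coverslip. The other will be scattered on folded white blotting paper (37 × 100 mm), where crusts and dark red, comma-shaped or round particles will be marked at ×40. It will receive three drops of sterile water and dry for ten minutes.

Reddish halos will be scored as dirt if they arise from those particles, false if from crusts, and inconclusive if from unmarked spots. Rabbits positive only on paper will be examined for broken skin.

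We will not assume that halving outperforms one whole-sample test, since each test receives less material. If paper adds real dirt detections, our starting definition will be a positive on either half. Otherwise we will retain microscopy.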